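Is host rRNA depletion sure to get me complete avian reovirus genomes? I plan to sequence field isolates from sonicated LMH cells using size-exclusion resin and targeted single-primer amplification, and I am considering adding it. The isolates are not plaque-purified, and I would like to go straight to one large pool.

No, although it usually makes more than half the reads viral in these lysates. Without it, surviving host material can leave only a few percent viral, even when a culture-adapted control does well. With it, isolates that aren't plaque-purified can still yield poorly or assemble incompletely.

Deplete with chicken-specific probes and RNase H before reverse transcription, keeping the DNase treatment and bead cleanup. Pilot your own isolates, trying 200× mean depth for 30× on each segment. Size the large pool from that pilot, and check every assembly for all ten segments.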